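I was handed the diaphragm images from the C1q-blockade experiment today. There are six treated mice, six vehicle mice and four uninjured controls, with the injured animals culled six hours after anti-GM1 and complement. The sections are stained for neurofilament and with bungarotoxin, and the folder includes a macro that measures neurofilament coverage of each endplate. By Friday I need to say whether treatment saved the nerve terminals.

I should make the percentage of continuously branched terminals my primary outcome. This soon after anti-GM1, neurofilament may be shattered but still present, and the macro would credit that debris as surviving axon, possibly hiding real protection.

I'll have the files coded, mark at least 100 endplates per mouse using only bungarotoxin, and step through each stack. Unbroken branches count as normal, separate pieces as fragmented, and no signal as absent. Each mouse contributes one value, 100 × normal / total. Fragmented terminals count as injured however much endplate they cover.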